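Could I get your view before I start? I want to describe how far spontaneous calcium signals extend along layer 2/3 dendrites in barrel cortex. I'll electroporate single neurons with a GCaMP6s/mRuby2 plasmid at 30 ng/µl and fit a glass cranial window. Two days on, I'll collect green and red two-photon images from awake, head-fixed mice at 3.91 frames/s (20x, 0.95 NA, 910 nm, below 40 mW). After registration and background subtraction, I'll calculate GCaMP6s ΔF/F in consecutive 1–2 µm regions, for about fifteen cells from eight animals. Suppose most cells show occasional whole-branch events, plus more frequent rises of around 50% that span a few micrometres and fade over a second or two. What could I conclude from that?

Let's follow one neuron. It is briefly permeabilized, reseals, and spends two days making indicator beneath a healing window. Could we be watching injury? Some inflammation will remain, but this is too soon for much chronic GCaMP overload, and brief imaging below 40 mW is gentle. Damaged dendrites tend to bead and hold calcium high, whereas ours repeatedly recover and still produce whole-branch events.

Then the mouse fidgets, and our dendrite moves. Registration corrects sideways shifts, but a micrometre or two in depth could change brightness substantially. To explain our result, though, movement must repeatedly brighten just a few micrometres, spare the neighbouring stretches, and fade like GCaMP6s. That is unlikely across most cells. Movement would also change mRuby2, so we can check each event in the red images we already collect.

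Finally, calcium binds a slow, diffusible indicator that we sample every 256 milliseconds. That catches second-long events adequately, although it blurs their fastest and finest structure.

Provided red stays steady, we can conclude that these dendrites show frequent calcium signals confined to a few micrometres, alongside rarer branch-wide events. We should report the widths as GCaMP6s signal extents. Local synaptic input and backpropagating spikes are plausible sources, respectively, but these recordings alone cannot establish either.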